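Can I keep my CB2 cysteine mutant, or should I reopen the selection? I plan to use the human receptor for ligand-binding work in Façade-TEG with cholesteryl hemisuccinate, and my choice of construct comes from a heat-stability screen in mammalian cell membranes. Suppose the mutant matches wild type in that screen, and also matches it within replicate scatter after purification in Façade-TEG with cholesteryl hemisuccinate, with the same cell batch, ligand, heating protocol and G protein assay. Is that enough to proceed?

Yes, it is. Trouble arises when a mutant destined for detergent is chosen on membrane stability alone. In CB2, replacing the palmitoylated tail cysteine with serine looks harmless in membranes but strongly destabilizes the receptor in your detergent, while a nearby cysteine mutant looks worse in membranes and is nearly as stable as wild type once purified.

Your mutant, however, also matches wild type after purification in the final detergent, under matched conditions. Its stability has been measured in the format where you will use it. Keep the construct and start the binding work.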